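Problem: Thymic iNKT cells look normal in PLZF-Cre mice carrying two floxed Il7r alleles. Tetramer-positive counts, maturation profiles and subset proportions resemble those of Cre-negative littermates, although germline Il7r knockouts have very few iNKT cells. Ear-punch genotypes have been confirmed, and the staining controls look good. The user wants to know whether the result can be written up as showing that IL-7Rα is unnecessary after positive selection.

Likely cause: The cells may still carry IL-7Rα. PLZF-Cre can excise late and miss cells, and protein outlasts its gene. Ear genotypes reveal none of this.

Action: Quantify excision in sorted cells from stages 0 to 3. At each stage, stain IL-7Rα and divide the background-subtracted intensity of deleted cells by that of stage-matched controls. Expect a defect only if most cells lose the receptor before they need it. Timing varies between alleles, so check yours directly. If receptor persists, conclude only that development tolerates the reduction achieved.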